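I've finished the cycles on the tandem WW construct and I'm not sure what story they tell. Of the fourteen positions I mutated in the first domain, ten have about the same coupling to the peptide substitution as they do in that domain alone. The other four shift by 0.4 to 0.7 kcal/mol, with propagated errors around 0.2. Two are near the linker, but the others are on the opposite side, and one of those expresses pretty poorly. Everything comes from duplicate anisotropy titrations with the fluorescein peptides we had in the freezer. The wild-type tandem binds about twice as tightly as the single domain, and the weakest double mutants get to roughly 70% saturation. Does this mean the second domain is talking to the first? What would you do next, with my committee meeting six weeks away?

It might be, but these data don't show it yet. Ten positions are unchanged, and the other four are marginal. If 0.2 is the error on each coupling, the difference between constructs carries about 0.28, making your shifts only 1.4 to 2.5 standard errors. One or two such shifts among fourteen could easily be chance. The pair near the linker is the most plausible, although local packing could explain it, and I'd trust the poor expresser least.

Spend the first week on the fits and reagents. At 70% saturation, Kd trades off against the plateau, and a twofold error is 0.4 kcal/mol. Refit with shared and then free plateaus for each construct, and see which shifts survive. Check the old peptides by HPLC and mass spectrometry, and order unlabeled versions of both now. Fluorescein could be touching the second domain, or that domain could bind peptide itself, and either could explain both the tighter binding and the shifts. If your peptides are minimal motifs, also order an unlabeled pair extended with native sequence, avoiding a second WW motif. Coupling belongs to the whole complex, so it can change with peptide length even when affinity doesn't, though yours may not.

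In weeks two and three, titrate the second domain alone. If it binds, disable its pocket in the tandem with a mutation that preserves folding, and use that background. Check the four mutants by gel filtration and CD melts, since WW domains are easily destabilized and folding upon binding can masquerade as coupling. Replace the poor expresser with a gentler substitution, or drop it, if it's partly unfolded.

Use weeks four and five to repeat the surviving cycles, plus two unchanged positions, in both constructs by competition with the unlabeled peptides of each length. Run at least three independent replicates, include a fresh prep, and aim for 90% saturation in the direct titrations. If time gets tight, do the linker pair first. Shifts that persist without the dye and at both lengths, in folded protein with one active site, would be good evidence of communication. Report a shift seen at only one length as specific to that complex.

Keep week six for slides. You can already tell your committee that, with these fluorescein peptides, the couplings are largely preserved in the tandem, with four candidate exceptions under test.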